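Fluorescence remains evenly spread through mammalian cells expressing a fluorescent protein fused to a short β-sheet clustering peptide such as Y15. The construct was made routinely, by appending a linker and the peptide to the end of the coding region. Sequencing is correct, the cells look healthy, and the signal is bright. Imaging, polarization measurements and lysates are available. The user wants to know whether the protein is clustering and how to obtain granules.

1. Move the tag away from the extreme C-terminus, where it can assemble poorly even in a correctly cloned fusion. Use start, tag, short glycine linker, protein, stop. If it must follow the protein, use start, protein, linker, tag, HA, stop. Evidence is limited to superfolder GFP with HA, the mechanism is unknown, and other tails may not work. Compare both layouts with your original at matched expression.

2. Keep all fifteen residues. Thirteen tend to need high expression, and eleven or fewer stay diffuse.

3. Prepare untagged protein and a control whose tag carries a central proline, which disrupts the β-strand.

4. Measure anisotropy, because images miss small clusters. Subtract untransfected-cell background from the parallel (I∥) and perpendicular (I⊥) channels. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Expect energy transfer between neighbors to cut r by about half in a working superfolder GFP fusion.

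5. Read the images alongside r. Diffuse signal with unchanged r suggests failed assembly, so revisit position and expression. Diffuse signal with low r suggests clusters below the resolution limit.

6. Choose oligomeric cargo if you need visible granules, since puncta appear to rely on cargo cross-linking the fibrils. Superfolder GFP probably manages through weak dimerization. For robust granules, use tagged tetrameric Azami-Green as a scaffold and co-express tagged monomeric clients.

7. Add a nuclear export signal if you need cytosolic granules, because those of superfolder GFP are mostly nuclear.

8. Confirm assembly by pelleting lysates or co-precipitating two differently labeled fusions. Expect somewhat over half of N-terminally tagged superfolder GFP to pellet, with controls remaining largely soluble.

These assemblies are solid-like and barely recover after photobleaching, so do not use them as reversible reporters or liquid condensate models. The placement advice is not established for other classes of clustering tag.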